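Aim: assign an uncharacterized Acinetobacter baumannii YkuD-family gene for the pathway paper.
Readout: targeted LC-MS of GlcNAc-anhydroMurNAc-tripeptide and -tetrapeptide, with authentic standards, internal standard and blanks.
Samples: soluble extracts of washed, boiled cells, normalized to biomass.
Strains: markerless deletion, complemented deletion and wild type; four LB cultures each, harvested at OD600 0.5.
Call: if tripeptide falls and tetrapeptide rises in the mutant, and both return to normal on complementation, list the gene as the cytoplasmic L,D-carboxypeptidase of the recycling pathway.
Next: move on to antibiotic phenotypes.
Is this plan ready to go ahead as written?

Authentic standards, an internal standard and blanks should make the two metabolite measurements trustworthy. Boiling limits enzymatic changes during extraction, harvesting at one density limits growth-phase effects, and a markerless deletion with complementation deals with polarity and secondary mutations. If the predicted pattern appears, I would believe that this gene controls the balance between the two compounds.

The difficulty is where that balance gets set. These anhydromuropeptides are released from the wall, so their stems reflect whatever happened to the peptidoglycan before they were imported. YkuD-family proteins are typically L,D-transpeptidases acting outside the cytoplasm, and they can remove the terminal D-alanine from tetrapeptide stems, either during crosslinking or by simple hydrolysis. Suppose yours does that in the periplasm. Deleting it would leave fewer tripeptide stems in the wall, turnover would deliver less tripeptide and more tetrapeptide, and complementation would restore both. You would meet every criterion with an enzyme that never encounters a cytoplasmic recycling intermediate.

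Washing the cells doesn't separate these explanations, because boiled extracts contain both periplasmic and cytoplasmic material, and imported fragments carry their history with them. Wall composition alone would not settle it either, since a cytoplasmic recycling defect can feed abnormal precursors back into the wall. Your assignment may well be right, but it names a compartment and a reaction that this readout doesn't establish, and the antibiotic phenotypes would be interpreted through it.

Run the LC-MS, but make the listing depend on two additions. First, establish location by inspecting the sequence for export signals or a membrane anchor and fractionating cells carrying a functional tagged copy, with compartment markers. Second, incubate purified protein with your tetrapeptide standard and the free tetrapeptide, alongside a catalytic cysteine mutant. If the protein is cytoplasmic and trims either substrate, make the assignment. If it is exported, pursue it as a wall-modifying enzyme. If location or activity remains unresolved, report only that the gene affects the tripeptide-to-tetrapeptide balance.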